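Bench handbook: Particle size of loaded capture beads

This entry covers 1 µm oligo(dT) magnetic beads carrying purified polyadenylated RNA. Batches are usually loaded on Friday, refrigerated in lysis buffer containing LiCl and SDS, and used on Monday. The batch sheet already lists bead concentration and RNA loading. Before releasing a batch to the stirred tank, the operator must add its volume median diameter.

1. Keep the sample in process buffer. Deionized water can turn loaded beads into 3–6 µm agglomerates within minutes despite hard stirring, whereas 0.5 M LiCl with 1% SDS holds them near 1.1 µm during a run. Reasoning from salt screening would lead you to the wrong diluent.
2. Calibrate the sonication probe from the warming of water: P/V = ρ·cp·ΔT/Δt, with density ρ and specific heat capacity cp. Dial settings do not give delivered power.
3. Sonicate 0.4 L at about 50 kW/m³ for one minute. Even in lysis buffer, a refrigerated weekend can leave clusters of 5–10 µm.
4. Read the size at once and at five-minute intervals while stirring. Take the most concentrated batch first, because it agglomerates fastest.
5. Inspect a drop by microscopy, since these expectations rest on a single bead product. Do not substitute plain carboxyl beads, which can stay single where loaded ones clump.
6. Verify binding capacity, and check RNA integrity if the RNA is needed later, because its survival under sonication is unestablished.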